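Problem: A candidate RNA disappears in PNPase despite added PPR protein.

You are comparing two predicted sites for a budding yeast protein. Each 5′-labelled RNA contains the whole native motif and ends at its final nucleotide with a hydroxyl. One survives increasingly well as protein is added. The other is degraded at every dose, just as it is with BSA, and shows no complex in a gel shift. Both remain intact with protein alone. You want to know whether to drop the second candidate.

**Likely cause.** The protein does not bind the second RNA appreciably under these conditions.

**Reasoning.** Complete digestion can mislead when a 3′ tail follows a short site. Roughly 8 nt may allow PNPase to engage and run through bound protein, which is why a first test should leave only 0–1 nt downstream. Your RNAs already stop at the motif, so there is no tail to blame or remove. The first candidate shows that the protein is active, the protein-only lanes exclude appreciable nuclease contamination, and the gel shift independently agrees with the digest.

**Action.** Accept the negative result. At each dose, divide the full-length signal after digestion by the protein-only signal, and report these values with the gel shift. Drop the second candidate from this series, without claiming that it is never bound in cells.

Continue with the first candidate. Because experience with this assay is limited and differs between labs, verify that this RNA shifts and that BSA fails to protect it. If you need its 3′ boundary, make a separate tailed version and try Dis3.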